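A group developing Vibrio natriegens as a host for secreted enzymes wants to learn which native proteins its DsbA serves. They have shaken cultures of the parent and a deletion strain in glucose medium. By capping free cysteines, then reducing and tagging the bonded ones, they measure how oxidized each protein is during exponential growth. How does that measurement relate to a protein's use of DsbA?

Consider a stable protein that enters the periplasm reduced. During balanced growth at rate μ, synthesis adds μP molecules per unit time to a total pool P. Without DsbA, the reduced pool R still oxidizes with a background rate constant k, so dR/dt = μP − kR. At steady state, R/P = μ/(μ + k), or:

reduced fraction ≈ oxidation half-time / (oxidation half-time + doubling time)

If background oxidation takes a tenth of a doubling time, a true substrate is about 90% oxidized in the mutant and barely differs from the parent. Equal shaking leaves k large. Because air probably drives the reaction, the remedy is to restrict oxygen.

Inoculate both strains thinly into screw-cap tubes filled to the brim, seal them, and grow a shaken pair too. On opening, immediately mix 1.8 mL with 200 µL of ice-cold 100% (w/v) trichloroacetic acid. Compare tag per unit protein between strains within each condition.

The evidence is limited and comes from E. coli, so check that your strains grow sealed and that a likely substrate loses more tag in the sealed mutant.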